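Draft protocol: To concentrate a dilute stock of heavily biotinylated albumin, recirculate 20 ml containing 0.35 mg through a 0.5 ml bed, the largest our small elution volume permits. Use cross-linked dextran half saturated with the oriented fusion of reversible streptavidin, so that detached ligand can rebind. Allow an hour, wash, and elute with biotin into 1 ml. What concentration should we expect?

Comments: Everything must pass through a small bed whose ligand was chosen for how well it is presented. Such a bed can run short of sites however well each performs. Anchoring domains probably limit how closely ligands pack, and deliberately leaving surface empty lowers the count again.

Even saturated, this resin holds only about 5 nmol of tetramer per ml. At half that, with 1.5 albumins each, your bed captures around 0.12 mg. Expect at most about 0.12 mg/ml, rather than 0.35, with two thirds of the albumin left in the reservoir.

Since the bed cannot grow, pick the resin with the greater product of density and targets per ligand. Amine-coupled agarose binds fewer albumins per tetramer, but about twice as much per ml as even saturated fusion resin.

1. Couple the reversible streptavidin at 1 mg per ml of agarose, expecting about 0.5 mg capacity per bed.
2. Overload a spare bed for 30 minutes, and subtract flow-through and washes from input.
3. Load the stock if 0.35 mg is within 80% of that figure.
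4. Assay the eluate, since binding doesn't guarantee recovery.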